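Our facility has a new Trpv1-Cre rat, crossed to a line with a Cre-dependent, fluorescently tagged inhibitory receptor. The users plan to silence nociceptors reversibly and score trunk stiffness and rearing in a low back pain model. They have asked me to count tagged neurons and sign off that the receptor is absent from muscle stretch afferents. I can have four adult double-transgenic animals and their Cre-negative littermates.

Most people would start by looking for tag and parvalbumin overlap in lumbar ganglia, then glance at a leg muscle. I would not trust a clean answer from either. In mice, proprioceptors have distinct molecular identities for different muscles, and embryonic Trpv1 expression lets Cre mark some that innervate the back. Back-type cells form around 10% of the L3-L4 pool but around 60% of the mid-thoracic pool. A few labeled lumbar cells could look like background while representing much of the feedback that controls trunk stiffness.

So I will calculate the tagged fraction of parvalbumin/Runx3 neurons separately for mid-thoracic and lumbar ganglia. I will look for tagged spindle and tendon organ endings in erector spinae as well as the leg. In the cord, I will compare tagged VGLUT1 boutons on median motor column neurons, which drive back muscles, with those on lateral column neurons.

Staining adults for TRPV1 would miss this history. The evidence comes from young mice, so only this mapping can tell me whether our rat behaves likewise.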